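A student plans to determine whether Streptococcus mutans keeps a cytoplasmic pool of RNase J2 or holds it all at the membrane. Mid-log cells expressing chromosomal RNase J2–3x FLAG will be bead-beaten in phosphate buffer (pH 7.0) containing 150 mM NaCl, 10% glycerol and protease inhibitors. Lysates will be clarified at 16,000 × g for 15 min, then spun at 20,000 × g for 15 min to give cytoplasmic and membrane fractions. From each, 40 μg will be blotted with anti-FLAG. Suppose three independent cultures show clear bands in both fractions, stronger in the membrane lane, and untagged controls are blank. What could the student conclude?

My first question is whether these spins separate membrane from cytoplasm. Pelleting at around 20,000 × g works for large structures such as mitochondria or big membrane sheets. Bead-beating a thick-walled bacterium instead produces many small fragments and vesicles, which usually need about 100,000 × g for an hour. This spin supplies roughly a twentieth of that force multiplied by time, and is barely stronger than the clarification before it.

I would therefore expect much of the remaining membrane to stay in the "cytoplasmic" supernatant, easily enough to give a clear band even if all J2 were membrane-bound. The small pellet would contain leftover envelope debris, aggregates and some trapped soluble protein. Loading 40 μg of each also samples far more of that pellet, so its stronger band cannot tell me where most J2 resides. The untagged controls establish only antibody specificity.

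I could conclude that tagged J2 is expressed and some sediments, but not that a cytoplasmic pool exists. The student should clarify gently, spin at 100,000 × g or more for an hour, wash the pellet and load equal cell equivalents. J2 remaining in a supernatant that contains a cytoplasmic marker but lacks an integral membrane marker would support a soluble pool.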